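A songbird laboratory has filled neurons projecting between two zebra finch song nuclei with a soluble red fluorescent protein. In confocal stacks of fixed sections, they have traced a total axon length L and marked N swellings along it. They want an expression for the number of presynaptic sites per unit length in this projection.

Let B be the true number of sites. Fills reveal volume, so only a fraction p of swellings are synaptic, giving pN detected sites. Synapses between swellings escape notice, so these represent a fraction s of B. Hence pN = sB, and

B/L = pN/(sL).

N/L is right only if p equals s, which nothing guarantees. Evidence is mixed even in mice, so borrow neither fraction. Measure both by electron microscopy of the same finch axons, including their shafts, or report N/L as raw swelling density with a sensitivity range over stated values of both.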